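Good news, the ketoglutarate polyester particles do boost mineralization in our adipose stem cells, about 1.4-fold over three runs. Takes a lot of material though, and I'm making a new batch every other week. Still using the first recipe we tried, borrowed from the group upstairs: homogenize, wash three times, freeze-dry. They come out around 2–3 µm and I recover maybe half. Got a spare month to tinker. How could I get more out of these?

I'd make them smaller first. Adipose stem cells generally take up particles of a few hundred nanometres more readily than 2 to 3 µm ones, so you may deliver more ketoglutarate per milligram.

1. Add probe sonication after homogenizing. Start with 50 mg polymer in 2 mL dichloromethane and 10 mL of 2% PVA, pulsing on ice for two minutes at 30 to 40% amplitude. Aim for 200 to 300 nm.
2. Find the missing half by keeping the wash supernatants and spinning them harder. Smaller particles will need roughly 20,000 g for 20 to 30 minutes. If little more pellets, you may be losing soluble oligomers, which calls for higher molecular weight polymer.
3. Keep washes cold and brief to limit hydrolysis.
4. Freeze-dry single-use aliquots with 5% trehalose to prevent clumping. Recheck size afterwards, subtract the sugar when dosing, and give controls the same amount.
5. Compare old and new particles at your usual dose, a third and a tenth. Include dimethyl ketoglutarate as a benchmark and cell-free wells for background staining.

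Check the recipe's diol too, since it's released alongside the ketoglutarate. Particles made with 1,10-decanediol can suppress differentiation, probably partly through diol toxicity. If that's yours, make a batch with the better tolerated 1,8-octanediol (equimolar with ketoglutaric acid, 120°C, under vacuum, 36 hours) and add it to the comparison, as adipose cells may respond differently.

Spend one week on formulation, leaving three for mineralization, with viability and alkaline phosphatase at day seven. If smaller particles do no better, possibly because they release too quickly, keep the originals and try dosing only during the first week.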